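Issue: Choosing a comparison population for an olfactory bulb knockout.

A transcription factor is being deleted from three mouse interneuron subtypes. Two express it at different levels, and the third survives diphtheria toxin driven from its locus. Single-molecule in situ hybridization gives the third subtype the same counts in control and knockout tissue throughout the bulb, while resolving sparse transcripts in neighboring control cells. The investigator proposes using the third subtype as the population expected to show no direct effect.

Proceed with that choice. Survival misleads when cells express a gene too weakly to be killed but strongly enough to rely on it. In that case, deletion can shift even the lowest subtype along with its relatives and impair the behavior it serves. Here, a sensitive assay has already found nothing above knockout background, so there is no residual expression to lose. Predict no direct effect in the third subtype, and compare cell size and number between genotypes in matched regions as usual.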